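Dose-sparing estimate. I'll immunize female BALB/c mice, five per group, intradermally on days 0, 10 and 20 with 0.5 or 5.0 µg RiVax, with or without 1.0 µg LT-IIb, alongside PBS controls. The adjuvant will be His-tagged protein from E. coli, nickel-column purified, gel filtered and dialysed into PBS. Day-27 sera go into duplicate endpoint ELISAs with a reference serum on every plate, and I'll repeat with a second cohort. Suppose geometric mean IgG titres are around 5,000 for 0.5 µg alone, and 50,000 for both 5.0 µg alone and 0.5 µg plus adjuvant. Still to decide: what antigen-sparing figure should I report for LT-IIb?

The comparison that matters is how much antigen gives the same response with and without adjuvant. Your 0.5 µg plus LT-IIb group matches 5.0 µg alone, and the tenfold lower titre with 0.5 µg alone shows that the low dose really is limiting.

One thing I considered is endotoxin, since nickel purification, gel filtration and dialysis don't guarantee its removal from an E. coli protein. To change your interpretation, it would have to supply much of a tenfold enhancement. Lipopolysaccharide is usually given at roughly microgram doses as an adjuvant in mice, whereas 1 µg of twice-purified protein would plausibly carry nanograms or less, as a rough estimate. LT-IIb is itself a potent adjuvant at this dose, so I doubt contamination would account for much of the effect. An endotoxin value for the batch is worth reporting, but I wouldn't discount your figure for it.

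The other question is whether 50,000 is a ceiling, in which case an intermediate unadjuvanted dose might do equally well and the true sparing would be smaller. Your titres rise tenfold over a tenfold dose range, so a much earlier plateau would need a distinctly steeper response between the two doses. That is possible, but nothing here suggests it, and endpoint titration avoids an assay ceiling as long as the dilutions run far enough. Two doses limit the precision of the estimate without undermining the match you observed.

I would report approximately tenfold antigen sparing: 0.5 µg RiVax with 1.0 µg LT-IIb gave day-27 IgG titres comparable to 5.0 µg alone, using 90% less antigen. Give the titre ratio between those groups with its confidence interval, and specify that the figure applies to binding IgG at the tested doses on this intradermal schedule. Equivalent neutralisation or protection would need its own measurement.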